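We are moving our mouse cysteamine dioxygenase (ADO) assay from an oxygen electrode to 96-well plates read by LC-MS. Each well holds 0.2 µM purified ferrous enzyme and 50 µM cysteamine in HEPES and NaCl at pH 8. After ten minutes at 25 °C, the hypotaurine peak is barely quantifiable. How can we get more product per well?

The usual fix is more enzyme or longer incubation, but that spends protein or time while leaving ADO underactive. Use 55% glycerol instead, which takes 68.8 µL of 80% stock per 100 µL reaction. Expect roughly sevenfold faster turnover, apparently because cysteamine binds the iron productively through both ends. Small amounts barely help, and sucrose, PEG-200 and BSA inhibit. Mix well and shake gently for aeration. Evidence is sparse, so compare 0, 40 and 55% with enzyme-free wells. Glycerol alters ionization, so dilute before injection and calibrate each level. Then fix the best percentage across all plates.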